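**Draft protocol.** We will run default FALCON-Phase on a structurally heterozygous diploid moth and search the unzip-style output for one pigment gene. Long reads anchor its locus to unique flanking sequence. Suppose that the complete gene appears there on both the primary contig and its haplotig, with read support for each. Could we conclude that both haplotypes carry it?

**Comments.** Confusion with a paralogue is the obvious objection, but the unique flanks dispose of it.

The pipeline does discard material before the search, and selective discarding can make real things seem absent. Migration assays, for instance, miss cells that cross a membrane and then fall off. Likewise, FALCON-Phase clips haplotigs to their aligned spans, potentially removing tens of megabases, genes included.

That may well happen in this moth. However, it misleads only when a claim relies on something being missing or on the assembly being complete. You would have found both copies, and clipping cannot create one. Nor does unzip-style output fill missing haplotigs with primary sequence. The conclusion would stand, with no need to alter placement.

1. Run FALCON-Phase with its defaults.
2. Locate the gene on the primary contig and haplotig as planned.
3. If both copies are there, report it as present on both haplotypes.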